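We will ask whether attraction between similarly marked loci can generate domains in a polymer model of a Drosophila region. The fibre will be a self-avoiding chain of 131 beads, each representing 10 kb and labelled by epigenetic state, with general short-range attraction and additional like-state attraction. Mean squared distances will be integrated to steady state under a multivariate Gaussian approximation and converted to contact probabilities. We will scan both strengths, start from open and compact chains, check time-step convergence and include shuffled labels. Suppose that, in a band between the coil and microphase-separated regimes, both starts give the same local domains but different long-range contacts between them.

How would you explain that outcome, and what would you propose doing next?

Gaussian descriptions work best for chains fluctuating around one typical state with soft interactions. A compact, self-avoiding copolymer meets those conditions only roughly, so approximate excluded volume could shift the phase boundaries or exaggerate the stability of particular folds. To overturn the explanation, however, it would have to create the competition between folds altogether. That is unlikely, because the competition has a physical basis: neighbouring like-state beads associate at little entropic cost, whereas joining distant blocks trades attraction against the cost of closing a large loop.

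A second concern is that slow relaxation could resemble a steady state. Time-step convergence does not exclude this, but extending the runs and perturbing the endpoints would readily check that the solutions are stable.

The likeliest explanation is multistability. Local domains form from either start, while the compact start retains associations between distant domains that the open start does not acquire. For a finite, fluctuating chain, these solutions represent metastable arrangements, whose lifetimes and weights the approximation does not supply.

Next, sweep like-state attraction up and down to map hysteresis, and confirm that shuffling labels disrupts the domains. Then simulate explicit self-avoiding chains at a few points in the band to measure switching and occupancy, and compare the resulting mixture with Drosophila Hi-C and single-cell distance measurements.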